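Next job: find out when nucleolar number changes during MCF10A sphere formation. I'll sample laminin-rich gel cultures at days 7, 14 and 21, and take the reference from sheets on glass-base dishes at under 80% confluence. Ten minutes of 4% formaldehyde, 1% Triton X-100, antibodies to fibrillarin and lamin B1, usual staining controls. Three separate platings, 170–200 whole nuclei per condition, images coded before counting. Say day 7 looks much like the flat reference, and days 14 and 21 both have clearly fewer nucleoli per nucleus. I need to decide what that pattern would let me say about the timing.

Let's follow a sphere through the staining and ask what could make older ones appear to lose nucleoli. Formaldehyde can soften laminin-rich gel, so washes may carry off some spheres, but that loss would have to strongly favour those with many nucleoli, which is unlikely. Ten minutes is reasonable for structures only several cells across. Triton at 1% strips membranes and some soluble protein, but fixed fibrillarin and lamina should stay put.

The gel and basement membrane could also slow antibody entry, while depth dims the signal. To fake a clear drop, we would have to miss nucleoli in a large share of older nuclei. Fibrillarin-stained nucleoli are bright, micron-scale objects, many of our cells sit at the sphere surface, and a complete lamin B1 rim helps confirm access. Any miscounting should be small.

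Then we have the glass, which flattens nuclei and, below confluence, supports proliferation. Flattening could make nucleoli easier to separate, but our day 7 spheres give similar counts, and the timing rests on comparing gel with gel. Slowing proliferation may well contribute to the later drop, but that would explain a real change.

So we can say that nucleolar number is still near the monolayer level at day 7, falls between days 7 and 14, and remains low at day 21. That places the decline during sphere maturation, around when growth arrest is expected. We cannot say whether it is abrupt or gradual, or whether arrest causes it. Sampling days 9 and 11 would narrow the window.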